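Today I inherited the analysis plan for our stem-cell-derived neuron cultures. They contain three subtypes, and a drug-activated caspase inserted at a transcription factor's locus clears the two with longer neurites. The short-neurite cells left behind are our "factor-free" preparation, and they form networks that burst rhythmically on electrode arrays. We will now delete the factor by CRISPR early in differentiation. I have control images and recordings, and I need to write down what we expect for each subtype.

This preparation arises through a threshold. Locus activity sets caspase abundance, the drug kills cells with enough of it, and everything else remains. As with a locus-driven toxin, the survivors could include weak expressers that rely on the gene. I therefore cannot write "no change" from the label.

My first job is to measure transcript in each marker-defined subtype by fluorescent in situ hybridization, taking cell intensity minus background and checking against knockout cultures. If the survivors express some, and neurite length follows expression, I will predict shortening in all three. Being shortest already does not protect a cell from getting shorter. If sensitive assays find nothing, I will withdraw that prediction for the survivors.

I should also allow for networks that still burst but do so less well, so I will measure interval variability. I need matched plating density, cell counts, and cultures of that subtype alone to limit effects from neighbors.

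I am extrapolating from one retinal factor, so a pilot differentiation must test the direction and supply the effect size.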